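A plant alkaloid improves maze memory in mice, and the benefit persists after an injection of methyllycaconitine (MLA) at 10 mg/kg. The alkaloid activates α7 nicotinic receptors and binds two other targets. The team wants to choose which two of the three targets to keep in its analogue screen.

**Can α7 be dropped?**

No. Injected MLA may occupy only a sixth of brain α7 receptors, so failure to block is inconclusive.

**Why is that too little?**

Competitive occupancy f raises the agonist requirement by 1/(1 − f), here only 1.2-fold.

**What should decide the screen?**

Repeat the maze with a blocker chosen by measured brain occupancy, such as NS-6740, which can approach saturation at 10 mg/kg subcutaneously. Laboratories report mixed results, so check occupancy by radioligand binding in forebrain from dosed mice. Keep α7 unless the benefit survives verified blockade.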